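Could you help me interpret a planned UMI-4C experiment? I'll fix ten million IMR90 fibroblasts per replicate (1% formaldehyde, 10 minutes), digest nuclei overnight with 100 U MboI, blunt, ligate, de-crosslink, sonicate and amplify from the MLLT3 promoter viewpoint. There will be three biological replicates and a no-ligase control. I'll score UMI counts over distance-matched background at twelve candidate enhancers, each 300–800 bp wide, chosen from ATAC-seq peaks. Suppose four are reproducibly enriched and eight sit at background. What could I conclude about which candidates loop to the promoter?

A contact is recorded only when a cut end near the enhancer ligates to the viewpoint, so MboI both fragments the chromatin and determines which sequences can report. Its GATC sites occur roughly every 400 bp in human DNA, with very uneven spacing. On a rough random-spacing estimate, about half of 300 bp elements and 15% of 800 bp elements contain no site. Around four of these twelve could therefore lack one.

Such an enhancer must report through flanking ends, possibly hundreds of bases away and wrapped in nucleosomes. A broad interaction may still register, but a narrow contact can fall to background. Replicates share the same blind spots, and the no-ligase control cannot reveal them. Sonication does not help because it follows ligation.

Formaldehyde adds a related limitation, since it can capture transient contacts poorly and hinder cutting at protein-covered sites. This is a standard, mild fixation, so widespread failure is unlikely, particularly with four reproducible positives. Blunting and de-crosslinking should not appreciably favour particular candidates.

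The four enriched regions can be said to contact the promoter preferentially, at restriction-fragment resolution, although this does not establish regulatory function. The other eight cannot all be called non-looping, because several may be poorly sampled. GATC sites and mappable fragment ends should be checked at each peak. Candidates with usable ends and adequate coverage show no detectable enrichment, while those without remain unresolved and need additional four-base cutters or an MNase-based method such as Micro-Capture-C.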